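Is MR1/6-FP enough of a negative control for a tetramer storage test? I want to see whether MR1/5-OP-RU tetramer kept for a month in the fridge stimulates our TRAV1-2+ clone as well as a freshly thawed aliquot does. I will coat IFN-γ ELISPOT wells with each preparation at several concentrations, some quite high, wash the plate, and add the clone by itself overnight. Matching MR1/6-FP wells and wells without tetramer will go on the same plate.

Yes, that control suits your design. There is a setting where it misleads: give dendritic cells a high concentration of MR1/6-FP tetramer and the T cells with them make IFN-γ. Nobody should call that universal, since it comes down to one clone and a qualitative readout, but people adding tetramer to presenting cells ought to test the control across their doses.

You are coating, washing and adding the clone alone. Plate-bound MR1/6-FP is a good negative control, and a high coating concentration is not equivalent to a high soluble dose in a dendritic cell culture. You can't even compare the numbers directly, because you don't know how much tetramer sticks. You have no reason to trim your upper concentrations on that account.

Coat the stored and fresh preparations in the same buffer for the same time, and seed all wells from one cell suspension. Keep some concentrations below the plateau, where lost activity is easiest to see. Then subtract the matching 6-FP counts and compare the two curves as planned.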